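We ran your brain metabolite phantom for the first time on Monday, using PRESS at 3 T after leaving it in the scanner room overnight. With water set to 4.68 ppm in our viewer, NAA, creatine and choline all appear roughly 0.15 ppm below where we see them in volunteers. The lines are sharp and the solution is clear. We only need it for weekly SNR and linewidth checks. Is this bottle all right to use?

Yes, the bottle is fine to use. That offset is what you should see from a phantom at room temperature.

The water resonance moves by about 0.01 ppm per degree, while the NAA, creatine and choline singlets barely move. Water sits near 4.68 ppm at body temperature but around 4.83 ppm in a scanner room, so labelling it 4.68 pushes everything else down by about 0.15 ppm. Set water to about 4.83 for phantom scans, or reference NAA to 2.01 ppm, and creatine and choline should land near 3.03 and 3.2. The offset has no effect on SNR or linewidth, provided any automatic peak search finds the right peaks.

For the weekly checks, let the bottle equilibrate in the scanner room as you did, and give the liquid five to ten minutes to settle on the table. Keep the coil, position, voxel, sequence settings, shim method and processing the same. Log the temperature too, since it affects signal and relaxation. A stick-on thermometer strip makes that easy.

Use the first five or so sessions to establish your normal range, and judge later results against that.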